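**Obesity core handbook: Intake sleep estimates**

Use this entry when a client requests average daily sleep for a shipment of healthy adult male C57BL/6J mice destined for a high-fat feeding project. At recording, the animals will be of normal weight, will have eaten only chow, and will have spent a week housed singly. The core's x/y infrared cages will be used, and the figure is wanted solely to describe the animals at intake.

1. Score every stretch of 40 seconds or longer without a beam break as sleep. This rule misses the added sleep of mice already made obese by diet, but intake animals are healthy and lean, the condition in which it is validated.
2. Use three full days of 10-second bins, so that both lighting phases are covered and four consecutive empty bins mark the threshold.
3. Sum the qualifying stretches for each mouse and divide by three to obtain a daily value. Enter the group mean on the intake sheet as estimated daily sleep.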